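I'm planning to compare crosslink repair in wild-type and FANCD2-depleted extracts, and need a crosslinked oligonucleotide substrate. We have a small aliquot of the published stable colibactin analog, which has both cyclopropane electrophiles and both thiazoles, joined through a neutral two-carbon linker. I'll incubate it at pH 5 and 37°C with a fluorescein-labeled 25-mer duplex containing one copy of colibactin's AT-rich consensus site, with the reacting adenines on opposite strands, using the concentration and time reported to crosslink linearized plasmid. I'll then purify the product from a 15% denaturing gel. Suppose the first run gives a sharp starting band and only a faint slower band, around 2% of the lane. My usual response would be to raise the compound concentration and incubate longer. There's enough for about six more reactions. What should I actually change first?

More compound or time would help if the reaction were simply slow, but I have only six tries. Could I be making the crosslink and then losing it? Alkylated adenines can depurinate, especially with heat, but substantial loss should give some shorter fragments or smearing, and a sharp starting band offers no support for that. The acidic pH is an unlikely culprit because it suits this chemistry, and a typical 25-mer should remain paired at 37°C in ordinary salt.

How much does the plasmid result promise me? A plasmid offers thousands of base pairs, and one crosslink anywhere holds its strands together. If I assume, for illustration, fifty independent sites each reacting at 2%, about 64% of the molecules would be crosslinked. My faint band is therefore compatible with perfectly good compound, and the plasmid result does not show that it favors my site.

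That consensus belongs to natural colibactin. My analog retains the electrophiles and thiazoles but replaces the unstable center, whose nitrogen-containing form can carry a positive charge. Narrow AT-rich minor grooves are strongly electronegative, so a neutral linker could weaken the binding or alignment needed to reach both adenines. I may have paired a site with a molecule that recognizes it poorly. Pushing the dose could then consume the aliquot while adding monoadducts, which would confuse a repair assay. Searching for a better sequence could exhaust it too.

I need a crosslinked substrate, and nothing in the comparison requires this analog. I would change the crosslinking agent first, incubating the same duplex with live pks-positive E. coli so that it meets freshly made colibactin. I would run a pks-negative strain alongside to confirm that any slower band depends on colibactin. I am only moderately sure the linker is responsible, but this tests the natural pairing while preserving my remaining compound.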